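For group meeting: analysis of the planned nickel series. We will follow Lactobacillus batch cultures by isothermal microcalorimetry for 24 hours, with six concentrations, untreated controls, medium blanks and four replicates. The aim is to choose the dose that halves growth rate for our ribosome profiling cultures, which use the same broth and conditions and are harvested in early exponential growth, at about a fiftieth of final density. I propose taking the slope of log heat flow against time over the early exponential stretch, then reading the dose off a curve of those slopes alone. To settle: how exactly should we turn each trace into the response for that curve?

Heat flow is roughly biomass multiplied by heat output per unit biomass. If that output is steady during exponential growth, the slope of its logarithm is the specific growth rate. Nickel might make cells spend more energy per division, but a constant change of that kind moves the intercept and leaves the slope alone. A longer lag likewise only shifts the trace in time.

The sealed ampoule also limits oxygen, which would worry me with a respiring organism. Lactobacillus ferments, and the profiling cultures share these conditions, so that concern is small. The broth does more than feed the cells, since its components bind nickel, but the same broth should give the same free concentration at a given dose.

Lactic acid could matter more, because falling pH changes nickel binding and toxicity, so that late growth may respond differently from early growth. That would affect total heat or peak height. At a fiftieth of final density, however, little acid has accumulated, and the early slope describes just the phase being harvested. Heat from nickel mixing with broth should fade during equilibration, and the blanks show when the baseline has settled.

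I am fairly confident that the proposal is sound, so I would go ahead with slopes alone. For each trace, subtract the medium blank, omit the equilibration period, and regress the natural logarithm of heat flow on time over the early straight stretch clearly above noise. Choose that window by the same signal-based rule for every trace, since clock times will differ between doses. Divide each slope by the mean untreated slope, fit the replicate ratios against nickel concentration, and read off the dose at 0.5 with its confidence interval.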